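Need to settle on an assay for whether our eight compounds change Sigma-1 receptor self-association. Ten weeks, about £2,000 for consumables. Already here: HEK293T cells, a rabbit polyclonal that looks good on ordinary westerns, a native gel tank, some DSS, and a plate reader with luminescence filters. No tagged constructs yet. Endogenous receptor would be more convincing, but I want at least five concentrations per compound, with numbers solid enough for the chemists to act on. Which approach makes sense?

I'd use live-cell BRET for the concentration curves, then confirm the best two or three compounds on endogenous receptor. Eight compounds at five concentrations in three experiments means 120 samples before controls, which is easy in plates but slow and noisy on native blots.

- In weeks 1 to 3, make receptor constructs with C-terminal NanoLuc and mVenus tags. Check your filters first, as you need roughly 460 and 535 nm. Allow about £500 for constructs, £900 for substrate, plates and transfection, and £600 for blots.
- In weeks 4 and 5, titrate acceptor against a low, fixed amount of donor, with donor-only and unrelated ER membrane protein controls. Choose a ratio below saturation, and test haloperidol and (+)-pentazocine or PRE-084 as references.
- In weeks 6 to 8, run eight concentrations from about 3 nM to 10 µM, in triplicate on three days, with 30 to 60 minutes of treatment and matched DMSO. Report EC50 and maximum change with confidence intervals, and check for optical interference using donor-only cells.
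- Use the last fortnight for native blots, since BRET can also reflect conformational changes. Verify your antibody by knockdown or knockout on the native gel itself. Even with a clean ordinary western, heavily loaded RIPA lysate can give a non-specific top band that shrinks drug effects if counted. Quantify only receptor-dependent regions, probably the middle (oligomer) and bottom (protomer), and check that haloperidol shifts signal towards the middle.

If your filters don't suit, NanoBiT needs none, though luciferase inhibitors can mislead it. If the references show no reproducible shift by week 5, switch to native blots at fewer concentrations. DSS is best kept as supporting evidence, because crosslinking depends on lysine accessibility as well as association.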